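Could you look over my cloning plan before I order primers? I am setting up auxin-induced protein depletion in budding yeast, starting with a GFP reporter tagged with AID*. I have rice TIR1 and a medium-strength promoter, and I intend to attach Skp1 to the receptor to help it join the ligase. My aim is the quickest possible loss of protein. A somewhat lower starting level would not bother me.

Leave Skp1 off. Although it helps in fission yeast, the fusion can weaken degradation in budding yeast. Expect plain TIR1 to clear a nuclear reporter in tens of minutes, against roughly two hours for the fusion. The price is losing perhaps a third of the protein before induction, which the fusion largely avoids and you can tolerate. These estimates rest on limited reporter data, so check them. Add 1 mM NAA in early log phase and follow background-subtracted fluorescence relative to time zero, alongside an identically treated strain lacking the receptor.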